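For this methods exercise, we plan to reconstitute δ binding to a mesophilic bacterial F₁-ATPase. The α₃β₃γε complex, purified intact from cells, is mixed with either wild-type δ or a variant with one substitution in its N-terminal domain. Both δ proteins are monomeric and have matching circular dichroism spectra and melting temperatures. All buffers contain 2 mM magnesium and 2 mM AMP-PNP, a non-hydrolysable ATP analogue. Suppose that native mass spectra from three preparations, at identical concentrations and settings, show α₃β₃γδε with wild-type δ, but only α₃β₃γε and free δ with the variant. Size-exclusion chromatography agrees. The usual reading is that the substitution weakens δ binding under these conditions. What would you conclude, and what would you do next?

I have a variant that fails to appear in the complex, and I want to know whether anything other than weaker binding could reasonably explain that. Misfolding comes to mind first, but both proteins are monomeric, with matching circular dichroism spectra and melting temperatures. A small local rearrangement could escape those measurements, though that would be a mechanism for weaker binding and would leave the conclusion standing.

Could the variant bind in solution and fall off in the mass spectrometer? A substitution can change gas-phase stability even at identical settings. But size-exclusion chromatography gives the same answer in solution. A rapidly dissociating complex could come apart on the column too, so I cannot claim that binding is abolished, only that it is less stable than with wild type. Free variant δ is visible, so the protein has not simply been lost.

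What about the acceptor? I know that δ docks on the N-terminal regions of the α subunits, and clipping those during purification could prevent binding. Yet the same material binds wild-type δ across three preparations. Residual δ from the cells might masquerade as reconstitution, but then I would see a δ-containing complex in the variant mixtures as well, and I do not.

I also wonder about nucleotide state, since F₁ and its ε subunit can change conformation. Magnesium and AMP-PNP are the same throughout, however, and sustained turnover is not expected. They could broaden the mass peaks through adducts, but δ adds roughly 20 kDa, and the wild-type complex is resolved. Behaviour might differ during catalysis or with the membrane sector attached, which the phrase "under these conditions" already allows for.

That leaves me confident in the usual reading. The substitution weakens δ binding to α₃β₃γε under these conditions, although the data neither give the size of the change nor prove that the residue makes a direct contact. Neither point is needed for this exercise, so I would add no further control and write up the result as it stands.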